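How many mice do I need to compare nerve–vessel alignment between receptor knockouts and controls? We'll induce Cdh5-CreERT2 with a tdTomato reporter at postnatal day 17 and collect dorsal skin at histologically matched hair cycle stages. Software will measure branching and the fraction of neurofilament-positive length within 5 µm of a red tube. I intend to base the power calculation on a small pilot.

Best answer: Nerve remodeling over the hair cycle is the obvious source of noise, but your staging handles it. Before estimating variance, notice that one label decides what counts as a vessel. When other populations carry such a label, they bias every replicate. Arctic plankton surveys have this trouble when primers for one diatom genus also amplify another, adding a false species however many samples are run.

Your extra red tubes are perineurium, which expresses VE-cadherin and recombines with this driver. VE-cadherin-positive sheaths cover nearly all bundles of more than five fibers, so nerves will be scored as aligned with their own wrapping. The pilot would overstate alignment and give you the variance of the wrong quantity.

Add CD31, define vessels by it, and confirm in single confocal planes that the mask excludes CD31-negative tubes enclosing axons. Calculate your numbers from the corrected variation between mice. Also check whether perineurium expresses and loses your receptor, since receptor loss there can alter branching. If it does, any sample size implicates only Cdh5-expressing cells. Reserve animals for Krt19-CreERT to test the sheath, or for a driver demonstrated to spare it to test endothelium.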